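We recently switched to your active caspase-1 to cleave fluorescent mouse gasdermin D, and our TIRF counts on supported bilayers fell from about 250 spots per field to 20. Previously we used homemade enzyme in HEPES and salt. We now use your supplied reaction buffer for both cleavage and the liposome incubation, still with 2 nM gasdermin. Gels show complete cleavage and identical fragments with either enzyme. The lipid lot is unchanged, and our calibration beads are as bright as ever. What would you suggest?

The likeliest cause is reductant in the reaction buffer. Caspase buffers often contain 10 mM DTT, and at 2 nM gasdermin D, even 1 mM DTT, TCEP or 2-mercaptoethanol can suppress stable membrane association despite complete cleavage. They also commonly contain about 0.1% CHAPS, which can disturb liposomes and interfere with insertion. Check the formulation for both, and go back to your HEPES and salt for both steps, without added reductant.

The reductant effect varies between labs, so check it by splitting one digest between liposomes in your old buffer, old buffer plus 1 mM DTT, and the supplied buffer, all at 2 nM gasdermin. Run homemade enzyme in the old buffer alongside. Recovery in the old buffer confirms a buffer problem, and a drop with DTT implicates reductant. Glycerol or sucrose in the supplied buffer could also affect bilayer formation, and the same swap fixes that.

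If cleavage needs the supplied buffer, digest at 1 to 2 µM gasdermin and dilute straight into the liposomes, reducing carryover 500 to 1,000 times. Do this promptly, because the free N-terminal fragment aggregates and sticks to tubes. A 10 mM DTT buffer still leaves 10 to 20 µM, so test that dose too.

If counts stay low only with the new enzyme, check its storage solution for reductant and other additives, then use less or desalt it. If the homemade control is low too, make fresh liposomes and check bilayer recovery after photobleaching.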